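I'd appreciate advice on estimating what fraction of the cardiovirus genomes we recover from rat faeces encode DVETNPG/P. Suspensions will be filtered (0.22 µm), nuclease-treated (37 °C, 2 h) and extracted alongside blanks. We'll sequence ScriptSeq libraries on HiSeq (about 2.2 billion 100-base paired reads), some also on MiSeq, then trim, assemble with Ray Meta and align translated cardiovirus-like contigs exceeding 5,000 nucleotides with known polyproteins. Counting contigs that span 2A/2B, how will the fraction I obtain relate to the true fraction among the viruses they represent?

Your fraction should closely match the true fraction among the viruses those contigs represent. Misassembly could lower it only by repeatedly deleting or scrambling the motif while leaving the flanks intact, which is unlikely here. DVETNPG/P takes just 24 nucleotides, so individual 100-base reads cover it with flanking sequence, and contigs exceeding 5,000 nucleotides generally have enough depth to outvote sequencing errors. A coverage gap would usually break the contig, removing it from both numerator and denominator, since you count only those spanning 2A/2B. Report motif-positive contigs over all spanning contigs, with a binomial confidence interval, whose width will depend mainly on how many independent genomes you recover.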